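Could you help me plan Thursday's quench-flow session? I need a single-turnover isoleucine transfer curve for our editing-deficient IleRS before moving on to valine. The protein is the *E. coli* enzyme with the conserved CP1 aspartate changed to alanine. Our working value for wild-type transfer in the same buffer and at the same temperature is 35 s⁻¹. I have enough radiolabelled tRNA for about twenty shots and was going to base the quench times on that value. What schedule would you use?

Go ahead and base the times on 35 s⁻¹. This substitution calls for a slower schedule when it is made in other orthologues, particularly eukaryote-like bacterial ones, where transfer may run at around a third of the normal rate. Yours is the *E. coli* enzyme, in which it leaves single-turnover transfer essentially unchanged. Its slowing shows up under multiple turnover, which you are not measuring.

1. Incubate the mutant with isoleucine and ATP to form the enzyme-bound adenylate. Load it against limiting labelled tRNA, keeping the enzyme in clear excess so that product release does not enter the rate.

2. Calculate the half-life from t½ = 0.693/k. For your working value, that is about 20 ms.

3. Quench at about 5, 10, 20, 40 and 80 ms, which spans a quarter of a half-life to four half-lives. Add an endpoint at 800 ms and a blank in which the enzyme is quenched before it meets the tRNA. That uses seven portions of tRNA.

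4. Determine the charged fraction in each sample and fit y = y₀ + A(1 − exp(−kt)). The 80 ms sample should have reached roughly 94% of the amplitude, and the fitted plateau should agree with your endpoint.

5. Repeat the series with double the enzyme concentration. An unchanged k shows that tRNA binding is not limiting. If k rises, increase the enzyme until it levels off before calling it a transfer rate.

6. Spend the remaining six or so shots on replicates between 10 and 40 ms, where the signal is most informative about k.

Report the fitted value as it stands. When you move on to valine, use this same protein under the same conditions and compare the result with Thursday's curve, so that the amino acid is the only thing that differs.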